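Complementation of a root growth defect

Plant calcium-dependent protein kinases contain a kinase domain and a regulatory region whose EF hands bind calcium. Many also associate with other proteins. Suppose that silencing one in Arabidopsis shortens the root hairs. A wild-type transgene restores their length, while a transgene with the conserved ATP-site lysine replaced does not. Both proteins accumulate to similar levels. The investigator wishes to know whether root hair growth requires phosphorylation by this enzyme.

These lines leave the question unresolved. Replacing the lysine can alter conformation or partner binding as well as catalysis, and normal accumulation excludes neither effect. Any such damage makes phosphorylation look necessary. Because a second active-site mutation may do the same damage, the essential measure is to reach inactivity through different mechanisms and domains.

First, keep the lysine mutant and add variants that block activation. Favor single substitutions at residues that directly coordinate calcium. Altering whole motifs risks breaking contacts between domains and producing another uninformative failure. Prepare several candidates, since EF hands contribute unequally to activation.

Second, build a fragment without the kinase domain. Preserve the entire partner-binding region, because a shorter piece may fail simply through being incomplete.

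Third, silence the native gene through its untranslated region, introduce constructs lacking that region, and select lines with matched protein levels.

Fourth, measure each variant's kinase activity with and without calcium, in a preparation free of the native enzyme and ideally in root material too. Only variants shown to be inactive can test the question.

Fifth, tabulate activity against rescue, treating each phenotype separately. One inactive variant that restores root hairs argues that phosphorylation is dispensable, however many others fail. A protein can fail for many reasons, but it can rescue only by supplying what is needed. If all the distinct inactive variants fail, a catalytic requirement becomes more likely, although it is not established.

Finally, challenge the result. A calcium-contact mutant retains its active site, and bulk assays can overlook weak or selective phosphorylation, so one rescuing mutant is limited evidence. Rescue by the fragment in a knockout plant is firmer. Test any proposed loss of partner binding by co-immunoprecipitation.

For enzymes that have no separable activation step, use domain deletions or selective inhibitors in place of activator-binding mutants.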